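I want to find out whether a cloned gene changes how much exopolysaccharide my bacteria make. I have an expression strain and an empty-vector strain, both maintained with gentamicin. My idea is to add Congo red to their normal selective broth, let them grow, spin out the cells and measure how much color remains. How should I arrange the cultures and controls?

The usual practice is to maintain selection throughout, but gentamicin can bring Congo red out of solution, and your measurement would count that loss as binding. Even a matched blank is unreliable, since precipitation may differ when bacteria are present.

Confine the antibiotic to the overnights. Spin those down, resuspend in antibiotic-free broth, and start both strains at equal density in dye medium without gentamicin. Omit it from your cell-free and dye-free controls too. At harvest, compare colony counts on selective and nonselective agar to confirm that the plasmids stayed.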